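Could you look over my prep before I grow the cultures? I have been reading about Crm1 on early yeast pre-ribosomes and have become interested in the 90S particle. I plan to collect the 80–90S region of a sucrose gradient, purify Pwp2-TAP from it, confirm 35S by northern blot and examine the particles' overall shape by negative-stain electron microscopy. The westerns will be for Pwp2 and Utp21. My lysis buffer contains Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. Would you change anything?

Your buffer suits this job. It becomes a liability when the result depends on Crm1 remaining bound, because the exportin can lose all its pre-ribosome partners under those conditions. The remedy in that case is a complete phosphate/NaCl formulation with EDTA, fluoride, vanadate and NP-40. You are following two ordinary assembly factors and looking at particle shape, so that concern does not apply, and EDTA could disturb the structures you want to see.

1. Lyse the cells cold in your present buffer, adding protease and RNase inhibitors.
2. Keep magnesium in the gradient, and use the absorbance trace to choose the 80–90S fractions.
3. Purify Pwp2 from that pool and elute gently, taking an untagged extract through the same steps.
4. Blot for your two proteins and probe the RNA. Expect 35S and 23S, with 20S, 27S and 25S near background. Abundant 25S would suggest contamination by mature ribosomes.
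5. Remove residual sucrose and detergent while retaining magnesium, and prepare grids from fresh material.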